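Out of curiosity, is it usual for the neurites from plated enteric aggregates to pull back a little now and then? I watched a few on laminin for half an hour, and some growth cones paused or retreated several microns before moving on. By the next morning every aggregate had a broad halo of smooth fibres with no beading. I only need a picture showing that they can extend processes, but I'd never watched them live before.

Yes, that's entirely normal. Growth cones advance in fits and starts, often pausing or pulling back several microns as they make and release attachments. A broad halo of smooth, unbeaded fibres the next morning is just what healthy outgrowth looks like.

Take your picture now, before neighbouring halos overlap. Phase contrast at 10x or 20x with a scale bar is enough. If you'd like a fluorescent version, photograph them live first, then fix in warm 4% paraformaldehyde for 15 to 20 minutes and stain for beta III tubulin. Add solutions gently down the wall of the well, because aggregates lift easily and take their fibres with them.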